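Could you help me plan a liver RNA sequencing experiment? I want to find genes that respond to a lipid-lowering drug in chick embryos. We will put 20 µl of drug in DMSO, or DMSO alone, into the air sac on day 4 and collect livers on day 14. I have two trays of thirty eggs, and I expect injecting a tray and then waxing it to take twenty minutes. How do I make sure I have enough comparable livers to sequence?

Change the injection routine first, because it may decide which embryos survive to be sequenced. Waxing by the tray leaves dosed eggs standing, and just minutes upright is reported to increase deaths, probably because the embryo floats directly under the DMSO. Keep melted wax beside you. Inject one egg, seal it and put it on its side within seconds, then reach for the next, alternating drug and control. Keep them horizontal in the incubator too. The evidence is informal, so pilot DMSO against uninjected eggs and use that survival to set your egg numbers.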